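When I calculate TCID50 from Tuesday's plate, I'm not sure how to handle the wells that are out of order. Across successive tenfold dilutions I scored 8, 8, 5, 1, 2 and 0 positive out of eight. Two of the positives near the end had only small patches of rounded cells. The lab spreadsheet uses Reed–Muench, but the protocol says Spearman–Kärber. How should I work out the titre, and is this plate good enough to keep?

Keep the plate, provided the cell controls were clean, and use Spearman–Kärber as the protocol specifies. One positive followed by two is a plausible chance reversal with eight wells, and your series runs from all positive to all negative, as the method needs.

Use the scores in the order you recorded them:

1. Convert them to proportions: 1, 1, 0.625, 0.125, 0.25 and 0.
2. Add these from the last fully positive dilution onwards, which gives 2.0.
3. Subtract 0.5. With tenfold steps, the endpoint is therefore 1.5 log beyond your second dilution.
4. Add that dilution's exponent as a positive number. If the series began at 10⁻¹, that is 2 + 1.5, or 3.5 log TCID50 per inoculum.
5. Correct for volume, adding 1.0 for 100 µL per well or 1.3 for 50 µL. At 100 µL, this example gives 4.5 log TCID50/mL, or 3.2 × 10⁴, with a 95% interval of roughly ±0.55 log.

Reed–Muench puts the endpoint 1.46 log beyond the second dilution, so the two methods effectively agree. Still, add Spearman–Kärber to the spreadsheet so that future records match the protocol.

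Score the two patchy wells by your usual CPE criteria, regardless of their position. Small foci are expected near the endpoint, where infection may start from a single particle. If you still have the live plate, compare them with the controls and look again in a day or two, since real CPE should spread. Immunostaining or passage onto fresh cells would settle any remaining doubt. Calling both negative lowers the titre by only 0.25 log, so note that alongside the result.

I'd repeat the titration only if the controls show similar patches or that 0.25 log changes a pass or fail. If reversals become frequent, suspect carryover, and change tips at every dilution and load the plate from most dilute to most concentrated.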